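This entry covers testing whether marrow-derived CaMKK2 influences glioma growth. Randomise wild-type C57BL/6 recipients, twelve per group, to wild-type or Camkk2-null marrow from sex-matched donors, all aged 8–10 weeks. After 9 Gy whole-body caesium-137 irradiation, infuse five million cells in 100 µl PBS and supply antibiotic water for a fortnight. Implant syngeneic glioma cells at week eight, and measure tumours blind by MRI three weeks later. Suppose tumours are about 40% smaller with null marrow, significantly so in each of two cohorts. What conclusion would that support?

Let's imagine that both cohorts agreed and we still drew the wrong conclusion. Which step could randomisation and blinded MRI have missed?

Working backwards, we reach engraftment, which we haven't measured. Some host blood-forming cells may survive 9 Gy, particularly T cells. But five million donor cells and eight weeks of recovery should give predominantly donor-derived blood, especially in the myeloid lineages. The survivors are also wild-type in both groups, so they would tend to shrink the difference. To create a false 40% effect, we would need something like substantially poorer reconstitution by null marrow that itself slowed the tumours. That is unlikely with such a generous graft, and blood counts and genotyping would readily show it.

Further back, we reach the irradiation, which alters the brain environment and encourages marrow-derived cells to enter. Could that produce the difference? Both groups receive the same dose, so it cannot do so alone, although the size of the effect might differ in unirradiated mice. Microglia remain largely host-derived and wild-type, so we haven't tested their CaMKK2, or that of neurons.

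We can therefore conclude that CaMKK2 in marrow-derived cells promotes glioma growth in this model, with its loss reducing tumour size by about 40% at three weeks. We cannot yet say whether macrophages, T cells or another lineage are responsible, or whether the kinase acts during their development or within the tumour. Lineage-specific deletion would be the next step.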